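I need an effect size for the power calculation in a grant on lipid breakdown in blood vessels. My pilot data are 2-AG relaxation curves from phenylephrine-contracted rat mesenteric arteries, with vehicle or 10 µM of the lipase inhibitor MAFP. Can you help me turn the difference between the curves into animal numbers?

Your MAFP concentration is about 300 times the level above which it may relax these arteries itself. That could inflate the effect and leave you underpowered. Repeat the pilot with 30 nM MAFP, or 300 nM JZL184, for 40 minutes. Covalent inhibition accumulates, so these amounts suffice to enhance 2-AG responses. Because the threshold is poorly documented, first compare inhibitor alone against vehicle in contracted segments over a full curve's duration, reducing the concentration if it lowers tone. Calculate animal numbers from the new curves.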